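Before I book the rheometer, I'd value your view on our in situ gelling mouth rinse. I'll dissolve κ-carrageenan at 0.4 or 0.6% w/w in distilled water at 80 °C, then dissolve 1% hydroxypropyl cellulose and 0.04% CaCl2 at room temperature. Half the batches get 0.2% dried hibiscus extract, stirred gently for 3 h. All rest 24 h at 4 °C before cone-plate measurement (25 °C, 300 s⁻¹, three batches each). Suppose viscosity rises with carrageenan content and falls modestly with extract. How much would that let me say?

If three batches agreed and still misled me, I'd look first at what they all shared: the cold rest and sampling. Carrageenan can form a weak network at 4 °C, and repeatedly sampling liquid around gel lumps would understate viscosity. But the polymer is dilute and dissolved hot, and the calcium is only about 3.6 mM. Segregation large enough to create these trends should show as lumps, free liquid or erratic torque, and seems unlikely. I'd equilibrate at 25 °C, inspect, and mix and load consistently, giving extract-free batches the same three-hour stir.

Could acidic hibiscus be hydrolysing the carrageenan? That matters in hot acid, but here the extract goes in after cooling and storage is cold, so extensive cleavage is unlikely. I'd record pH without assigning a mechanism to the decrease.

I'd conclude that more carrageenan raises apparent viscosity, and extract modestly lowers it, at 25 °C and 300 s⁻¹ after this preparation. That is a useful comparison of flow during rinsing, so I'd book the instrument. It wouldn't establish gelation or retention in the mouth. For the gelling claim, I'd add oscillatory measurements at 37 °C before and after adding simulated saliva.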